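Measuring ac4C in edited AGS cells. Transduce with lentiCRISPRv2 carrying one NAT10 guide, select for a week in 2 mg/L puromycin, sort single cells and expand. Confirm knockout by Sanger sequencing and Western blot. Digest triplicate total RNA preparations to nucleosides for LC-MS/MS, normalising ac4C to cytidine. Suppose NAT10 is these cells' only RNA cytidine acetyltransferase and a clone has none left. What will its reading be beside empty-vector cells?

Digestion releases ac4C as a free nucleoside, which LC-MS/MS identifies by retention time and mass transition. Dividing by cytidine corrects for the amount of RNA loaded. In total RNA, most of the signal comes from 18S rRNA and the serine and leucine tRNAs. These molecules are long-lived, but growing a culture from one cell takes around twenty doublings, which dilutes RNA made before editing roughly a millionfold.

Could an off-target cut, the lentiviral insertion site or a quirk of the clone affect the comparison? Any of these might alter growth or the balance of rRNA and tRNA, and so would matter if we were interpreting a modest shift. To preserve ac4C, however, they would have to supply another enzyme that makes it, and these cells have none. The loss of NAT10 is sufficient by itself to remove the modification.

The clone's ac4C-to-cytidine ratio will therefore be at or near the assay background in all three preparations, while the empty-vector cells will give a clear, readily quantified peak.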